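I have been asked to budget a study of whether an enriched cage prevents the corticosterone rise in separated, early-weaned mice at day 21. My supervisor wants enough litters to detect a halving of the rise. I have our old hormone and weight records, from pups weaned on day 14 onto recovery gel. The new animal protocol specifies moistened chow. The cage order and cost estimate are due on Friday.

Before I cost half a rise, I need to know that there will be one. Pups on moistened complete chow tend to have near-normal weight and corticosterone. Our old rise may partly reflect malnutrition if that gel was low in protein and lacked vitamins, so I will pull its composition sheet. Shrinking the old effect will not help, because enrichment could have nothing to prevent.

Evidence on this is limited, so Friday's budget should fund a pilot first, with several normally reared litters and several separated litters on chow. If a rise appears, my target difference is half of it. Litters per group are about 16 × (SD/target difference)², using the SD of litter means, for 80% power at two-sided α = 0.05. That is four times the number needed for the full rise.

If the rise is near zero, I will propose piloting behavior or stress reactivity. Returning to gel would require approval and humane growth endpoints, and we would then be testing enrichment against combined separation and nutritional stress.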